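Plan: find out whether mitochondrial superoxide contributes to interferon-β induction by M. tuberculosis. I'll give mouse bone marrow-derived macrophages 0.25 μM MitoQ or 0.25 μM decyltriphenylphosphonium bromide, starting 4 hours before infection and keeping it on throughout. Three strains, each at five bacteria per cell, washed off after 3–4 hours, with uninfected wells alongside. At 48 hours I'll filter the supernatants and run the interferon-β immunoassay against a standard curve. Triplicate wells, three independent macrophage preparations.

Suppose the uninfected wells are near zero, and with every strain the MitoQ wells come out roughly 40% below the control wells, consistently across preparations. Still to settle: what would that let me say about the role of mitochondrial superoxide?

Let's follow a macrophage. For four hours before meeting bacteria, its mitochondria accumulate a greasy cation, and exposure continues for two days. That can weaken membrane potential and respiration. However, our control cell receives a closely matched cation, so we largely subtract that burden. Could the control instead be raising interferon? It would need to raise it by about two-thirds, with MitoQ having no such effect. At 0.25 μM that is the less likely explanation, and infected wells with vehicle alone would check it.

Next our cell swallows bacteria, is washed, receives fresh compound and begins secreting interferon. At 48 hours we measure its accumulated output, so earlier death or a smaller bacterial load could lower the reading. We would need a substantial difference between two similar compounds at a low dose, which seems unlikely, though viability and bacterial counts would confirm that.

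Meanwhile, its mitochondria reduce MitoQ to the quinol, which mainly intercepts lipid radicals and other oxidants downstream of superoxide. Our cell therefore experiences less oxidative damage without necessarily containing less superoxide. That limits how precisely we can name the signal.

We could say that mitochondrial oxidants contribute to interferon-β induction by all three strains, consistent with a partial role for superoxide or its products. We could not say that superoxide itself is the messenger, or that it accounts for exactly 40% of the response, since the remainder could reflect either incomplete scavenging or other pathways.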